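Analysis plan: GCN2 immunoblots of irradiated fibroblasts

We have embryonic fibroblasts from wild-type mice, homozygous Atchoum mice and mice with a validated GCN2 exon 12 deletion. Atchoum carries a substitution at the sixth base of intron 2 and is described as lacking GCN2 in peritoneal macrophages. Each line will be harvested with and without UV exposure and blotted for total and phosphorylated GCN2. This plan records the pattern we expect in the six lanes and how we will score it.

Expected pattern. We predict total GCN2 in both Atchoum lanes, possibly weaker than in wild type, and in neither deletion lane. Phosphorylated GCN2 should rise with UV in wild type and be absent from the deletion. We leave Atchoum phosphorylation open.

Rationale. Carrying the macrophage description over would wrongly predict two more blank lanes. The substitution spares every coding exon and both nearly invariant donor bases, so normal splicing or in-frame skipping can still supply protein. Atchoum fibroblasts can make GCN2 whether irradiated or not. The evidence is unquantified, and either cell type or assay sensitivity could explain the discrepancy, so we will measure the level ourselves.

Procedure.

1. We will map the antibody's epitope onto the possible products. Skipping removes about 0.11 kDa per codon, so a shortened form may run with the normal 190 kDa protein.
2. We will give each line mock treatment or 50 mJ/cm² of UV, allow 30 minutes of recovery and lyse directly in denaturing buffer.
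3. All six samples will run together on each of two membranes, one per antibody. Peroxide quenching would leave the first antibody bound, where it could obstruct the second. Only the total blot will be used to score absence.
4. A band shared by wild type and Atchoum but missing from the deletion will count as residual GCN2. A band in all three will count as probable cross-reactivity.
5. The residual fraction will be calculated as (Atchoum signal ÷ its loading control) ÷ (wild-type signal ÷ its loading control).

Decision rule. If protein persists, we will describe Atchoum as potentially leaky and use the deletion wherever complete absence is required. A band will not establish that the protein is full-length or functional, or that the allele, which has a macrophage phenotype, is equivalent to wild type.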